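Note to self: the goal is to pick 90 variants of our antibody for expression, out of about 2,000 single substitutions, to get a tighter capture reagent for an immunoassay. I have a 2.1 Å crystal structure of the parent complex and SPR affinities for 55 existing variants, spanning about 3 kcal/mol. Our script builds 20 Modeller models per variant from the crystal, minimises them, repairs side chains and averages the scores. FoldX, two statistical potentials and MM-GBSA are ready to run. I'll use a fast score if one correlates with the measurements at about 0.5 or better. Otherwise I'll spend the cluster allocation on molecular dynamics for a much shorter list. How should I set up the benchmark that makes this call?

I have a good crystal structure, single substitutions and 55 measurements spanning about 3 kcal/mol. The straightforward benchmark is to run those variants through the existing script, apply all four scores and compare each with the measured changes in binding free energy.

If that sent me to molecular dynamics and the decision proved mistaken, what would have caused it? All four scores would have shared the same rebuilt models. At 2.1 Å, the crystal probably places interface atoms better than Modeller and minimisation will, and most single substitutions barely move the backbone. Rebuilding can disturb packing and hydrogen bonds by more energy than the mutation contributes. Averaging twenty models reduces random scatter but leaves systematic distortion. That seems a real risk, especially for FoldX, and four failures would look independent despite having one cause.

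Other concerns seem smaller. Ordinary SPR error is well below the measured range, so it should not erase a useful correlation. Trying four scores slightly flatters the winner, which is tolerable when 90 variants will be tested anyway. With 55 points, a correlation of 0.5 is compatible with roughly 0.3 to 0.7, so a narrow miss would not justify the allocation, particularly as dynamics has no guarantee of doing better.

The cheap remedy is to preserve the experimental coordinates. I can repair the crystal once, introduce each substitution with the backbone fixed, repack only its neighbours and subtract an identically treated parent.

I will make that the deciding benchmark for all four scores, using rank correlation, and move to dynamics only if they clearly fall short there. As one check, I will run the existing script on the same variants to see whether rebuilding loses signal. As the other, I will confirm that the winner still ranks usefully without the most damaging substitutions, since I need tighter binders. I am fairly confident this is the fairer test, though unsure any score will reach 0.5.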